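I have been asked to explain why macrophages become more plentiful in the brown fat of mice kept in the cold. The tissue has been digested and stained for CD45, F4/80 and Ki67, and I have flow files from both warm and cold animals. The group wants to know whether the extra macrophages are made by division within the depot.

Most people would compare Ki67 in the F4/80+ gate and call any rise macrophage division. But cold also expands monocyte-derived dendritic cells, which carry F4/80, and single-cell transcripts place cycling mainly in dendritic cells. That evidence is narrow, so I need to identify the dividing cells myself. In fresh tissue, I will separate CD64+MerTK+ macrophages from the remaining CD11c+MHCII+ dendritic cells and measure EdU uptake in each. I can claim macrophage division only if labelling rises with dendritic cells excluded. Until then, my files describe "F4/80+ myeloid cells".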